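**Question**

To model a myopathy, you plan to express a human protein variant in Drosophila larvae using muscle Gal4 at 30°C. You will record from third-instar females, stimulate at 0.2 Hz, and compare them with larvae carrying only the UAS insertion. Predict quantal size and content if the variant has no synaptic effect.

**Model answer**

The control omits the means of expression along with the protein being tested. Leaving out a whole agent conceals its nonspecific effects, which then appear specific. In flow cytometry, a tube without antibodies cannot reveal that mast cells bind them indiscriminately, so those cells get mistaken for other lineages.

Here the omitted agent is Gal4, and an innocent variant could be declared a cause of synaptic disease. The direction must be learned empirically, as the mechanism is unknown. At 30°C, the driver itself can make quantal size 35–40% lower and quantal content about 50% higher, so expect a difference.

The proper baseline is the heterozygous driver, reared simultaneously. Insertion-only larvae should be compared with wild type to check for leak. Insisting that the variant differ from driver and driverless animals alike could discard a true loss of compensation. Any release phenotype needs repeating at 25°C with expression verified, since warmth and weakened receptors together can block compensation.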